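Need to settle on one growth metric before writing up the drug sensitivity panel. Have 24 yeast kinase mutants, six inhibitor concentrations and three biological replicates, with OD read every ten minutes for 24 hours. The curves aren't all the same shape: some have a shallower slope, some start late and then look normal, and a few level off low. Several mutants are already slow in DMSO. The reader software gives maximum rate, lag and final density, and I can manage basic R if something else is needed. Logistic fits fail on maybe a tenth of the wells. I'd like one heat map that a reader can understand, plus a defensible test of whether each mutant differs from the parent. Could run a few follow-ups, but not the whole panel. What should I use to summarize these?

Use the area under the growth curve, normalized to each strain's own DMSO control. It captures longer lag, slower growth and lower yield without any fitting.

1. Subtract the blank and integrate by the trapezoid rule over one fixed window. End it around when the slower DMSO cultures plateau, since a longer window lets inhibited cultures catch up.
2. Divide each area by the matching DMSO area within each replicate, which largely accounts for baseline slowness.
3. Plot mean relative area with strains as rows, doses as columns and the parent on top. Add a separate strip showing DMSO growth relative to the parent.
4. For testing, average the relative areas across doses to give one score per strain per replicate. Fit lm(score ~ strain + replicate), then use Dunnett's comparisons against the parent in emmeans or multcomp. Report differences with confidence intervals, with n equal to three, and check that residual spreads are similar.

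Area hides how growth changed, so put representative curves, rates and lags in the supplement. An IC50 is better only if most strains cross half inhibition within your range.

Spend the follow-ups on the strongest hits and any very slow strains, using independent isolates or complementation. Match starting densities carefully, because a small inoculum looks like a lag. A late start followed by normal growth could also mean that inhibition fades in liquid, as it can with the covalent inhibitor CMK, understating sensitivity. Evidence for this is mixed, so check by spotting dilutions of a few late starters and the parent on inhibitor and DMSO agar, where inhibition may last longer.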